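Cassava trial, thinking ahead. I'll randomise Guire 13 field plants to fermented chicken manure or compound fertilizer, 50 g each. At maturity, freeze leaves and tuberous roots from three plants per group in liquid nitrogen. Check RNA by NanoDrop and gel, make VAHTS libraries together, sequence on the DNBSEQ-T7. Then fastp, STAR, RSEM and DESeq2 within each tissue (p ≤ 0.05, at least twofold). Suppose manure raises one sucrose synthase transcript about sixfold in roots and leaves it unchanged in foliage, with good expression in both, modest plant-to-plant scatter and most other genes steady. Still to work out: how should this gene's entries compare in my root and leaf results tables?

The gene should be called upregulated in the root table, with a log2 fold change near +2.6 and a p-value well below 0.05. In the full leaf table it should have a healthy baseMean, a log2 fold change near zero and, most likely, a nonsignificant p-value. It will therefore appear in the filtered root list and be absent from the filtered leaf list. These signs assume that compound fertilizer is the reference level.

The root figure follows from log2(6) being about 2.58, comfortably above the cutoff of 1. Good expression means counting noise is small, and any fold-change shrinkage should be slight. With most other genes steady, DESeq2's size factors have a sound basis, so normalisation should neither erase the root response nor create one in leaves.

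Are three plants per group enough? That would matter if the effect were near the cutoff or the plants varied widely. Taking modest scatter as a coefficient of variation of roughly 20 to 30%, the standard error of the log2 fold change is roughly 0.25 to 0.35. The root effect then sits about seven to ten standard errors from zero, which should also survive correction for multiple testing. In leaves, noise would have to move the estimate by about three to four standard errors to reach twofold, which is unlikely. Three plants will do for an effect this large and consistent.

Each tissue is analysed separately, so any baseline difference between roots and leaves does not enter either fertilizer comparison. Because the gene is well expressed in leaves, its flat entry there will reflect little or no response, with ample reads to have seen a large one.

I expect to record it as about sixfold higher with manure in tuberous roots, with no detectable change in leaves.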